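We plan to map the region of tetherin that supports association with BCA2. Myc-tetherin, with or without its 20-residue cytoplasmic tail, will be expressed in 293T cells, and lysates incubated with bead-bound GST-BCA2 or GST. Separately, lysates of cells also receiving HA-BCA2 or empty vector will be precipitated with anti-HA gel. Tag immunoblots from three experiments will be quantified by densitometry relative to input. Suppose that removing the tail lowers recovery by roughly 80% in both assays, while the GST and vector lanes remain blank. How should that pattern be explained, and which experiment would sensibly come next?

Let's begin with what deletion mapping assumes. It works most simply on soluble, modular proteins, where removing one piece leaves the rest intact. Tetherin is a type II membrane protein, so we should ask whether losing its tail disturbs insertion or trafficking. It keeps its transmembrane signal anchor, dimerizing ectodomain and GPI signal, so gross disruption is unlikely, and comparable glycosylation and dimer bands would confirm that. Input normalization handles expression differences. Altered location could reduce co-precipitation, but it poorly explains the same 80% loss when GST-BCA2 meets solubilized tetherin.

Could tags and overexpression create the association? They can favour weak interactions, so we cannot yet claim an endogenous complex. However, both tetherin constructs carry Myc, two differently tagged baits agree, and the controls are blank. General stickiness would hardly depend so strongly on 20 residues. The topology also fits, since the tail is the part that cytosolic BCA2 can reach.

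We therefore read the pattern as showing that the cytoplasmic tail is needed for most of the association and is the likely binding region. The remaining 20% could reflect weaker contacts, but needs no second site to be invoked yet. Because both assays contain lysate, neither proves direct binding. Next we should test sufficiency, using purified BCA2 with a tail peptide or tail fusion against a scrambled control, followed by alanine scanning. If that fails, grafting the tail onto an unrelated type II membrane protein would test whether it needs a cellular partner or modification.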